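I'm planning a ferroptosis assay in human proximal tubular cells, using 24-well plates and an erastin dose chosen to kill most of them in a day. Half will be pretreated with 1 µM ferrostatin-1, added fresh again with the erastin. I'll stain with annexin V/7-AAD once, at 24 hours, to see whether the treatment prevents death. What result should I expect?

**Best answer:** You're judging a pretreatment from one late snapshot, which can mislead when the groups converge or trade places along the way. Immunologists see this when a weak T cell receptor matches a strong one overnight, simply because the activation marker has levelled off.

In your cell type, dexamethasone is the awkward example. It can give more erastin killing at 16 hours but less at 24, apparently because it both drains glutathione and, through its receptor, raises ferritin and restricts iron.

Such a reversal needs actions that pull in opposite directions. Your compound, however, is ferrostatin-1, which directly traps the radicals that propagate lipid peroxidation. It protects from the outset, you're supplying it during the challenge, and endpoint rescue is its standard use.

Expect substantially higher survival with ferrostatin-1. Keep the 24-hour harvest, collect floating and attached cells, and compare the double-negative fractions with those of untreated and erastin-only wells.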